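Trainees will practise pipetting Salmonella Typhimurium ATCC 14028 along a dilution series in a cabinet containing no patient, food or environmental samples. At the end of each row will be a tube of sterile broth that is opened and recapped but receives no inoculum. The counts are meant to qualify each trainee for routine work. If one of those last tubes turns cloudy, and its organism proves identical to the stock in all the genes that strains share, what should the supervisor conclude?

Start from what was put into the tube, because that decides the answer. It received sterile broth and no specimen, so growth of the control strain in it is contamination.

The reasoning follows from the ways a culture can become positive. Write the viable cells present before incubation as N = S + C, where S is the number supplied by a specimen and C is the number introduced unintentionally. Growth shows that N was at least one. Sequencing identifies the descendants of those cells, but does not itself say which term supplied them.

With a real specimen, both terms can be above zero. It is tempting to set S to zero whenever the genome matches a control. For the Typhimurium lineage that includes ATCC 14028, that shortcut is unsafe, since isolates from patients, livestock and the environment often share the stocks' core genome despite having no known laboratory link. Separating S from C then takes handling and exposure histories, a look for acquired genes and culture of untouched material in a laboratory that lacks the strain.

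In this exercise, S is zero by design. The equation reduces to N = C, and the cloudy tube shows that C was at least one. This holds whatever the explanation for matching isolates in the field. The sequence adds that the intruder is the strain being pipetted in the same row. There is no specimen to reculture and no exposure history to collect.

The same unintended transfer could have added cells to the dilution tubes, so their counts cannot be trusted. The supervisor should record a contaminated blank, void that trainee's run, disinfect the cabinet and pipettes, and replace the opened broth and tips. After reviewing how caps and tips were handled, the trainee should repeat the series with a new blank.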